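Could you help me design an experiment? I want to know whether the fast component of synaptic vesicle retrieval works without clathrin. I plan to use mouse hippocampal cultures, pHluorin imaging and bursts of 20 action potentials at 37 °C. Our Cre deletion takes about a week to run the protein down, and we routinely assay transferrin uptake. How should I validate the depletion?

With a gradual loss, you will always be testing cells that retain some protein. If a process reaches top speed on a small supply, it can look untouched after most of that supply has gone. The receptor US28, for example, can signal strongly at levels too low to see on a blot, probably because very little nearly saturates its pathway.

Your leftover clathrin could do the same for retrieval. Stop as soon as transferrin uptake is inhibited, and you might report a clathrin-independent fast pathway that is actually running on the remainder.

Uptake can be mostly lost at a quarter of normal clathrin while retrieval carries on. At about an eighth, both fast and slow retrieval can fail, even at 37 °C. There is no consensus across labs, so find out in your own preparation. Stain for clathrin daily once loss approaches 70%, using untransfected neighbours as the reference, and continue to 90% or beyond. Plot uptake and initial retrieval slope against the measured remainder. If retrieval stalls, confirm that wild-type clathrin rescues it. If it doesn't stall, claim tolerance only down to the lowest level you measured.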